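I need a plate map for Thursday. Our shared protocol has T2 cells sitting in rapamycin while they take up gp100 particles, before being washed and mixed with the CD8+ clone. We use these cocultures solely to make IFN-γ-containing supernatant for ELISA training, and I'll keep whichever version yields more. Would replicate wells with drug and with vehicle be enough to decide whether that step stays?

I expect less IFN-γ with rapamycin, since treated T2 cells elicit weaker responses even after thorough washing. That also happens with minimal peptide, so I would need a matched peptide arm if I were interpreting the result as a change in antigen processing. Here, though, I am choosing on yield alone. The net effect on IFN-γ is exactly what I want, and my choice is the same whatever produces it. I'll run drug against vehicle in replicate and keep the version that gives more.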